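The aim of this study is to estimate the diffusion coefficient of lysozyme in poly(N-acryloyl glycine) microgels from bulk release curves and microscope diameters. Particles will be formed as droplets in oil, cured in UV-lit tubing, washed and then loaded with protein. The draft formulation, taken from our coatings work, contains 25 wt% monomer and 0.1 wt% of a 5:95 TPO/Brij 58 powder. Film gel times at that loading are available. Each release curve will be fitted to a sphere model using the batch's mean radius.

Diffusive release time scales with radius squared, so a fit using one radius requires a narrow size distribution. The draft formulation puts that at risk. Its initiator powder is mostly surfactant, which lowers interfacial tension and promotes jetting. The resulting mixture of sizes could mimic a burst followed by slow release and bias the coefficient.

We will therefore settle the formulation before collecting release data. Powder will be reduced in tenfold steps by photorheology, and the lowest reliably gelling level adopted, with 0.001 wt% as the provisional choice. Cure will be secured by retaining 25 wt% monomer, near pH 3 without calcium, and illuminating for 20 minutes or ten film gel times, whichever is longer. Exposure will be calculated as illuminated volume divided by combined oil and aqueous flow.

A batch will enter the analysis only if about 100 particles measured in oil have a diameter CV below 10% and FTIR confirms conversion. Every batch needs this check because the loading at which uniformity fails is unknown. Undercured batches will be remade with longer exposure. Fits will use radii remeasured in release buffer.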